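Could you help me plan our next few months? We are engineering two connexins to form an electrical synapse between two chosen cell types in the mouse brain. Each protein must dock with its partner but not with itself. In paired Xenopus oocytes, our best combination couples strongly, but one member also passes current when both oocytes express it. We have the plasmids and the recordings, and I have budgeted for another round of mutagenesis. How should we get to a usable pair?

Test the existing pair in mammalian cells before mutating anything. An engineered connexin can self-couple in oocytes yet show no detectable self-coupling in mammalian cells or animals, so redesigning now could discard a usable protein. The cause is unknown, and the evidence rests on one variant, so yours needs its own test. Keep the oocyte data for gating and rectification.

1. Transfect separate HEK293FT populations with green or far-red connexin fusions, then plate them together. Cells internalize docked junctions and pick up their neighbour's colour. By flow cytometry, exclude doublets and calculate 100 × dual-labelled cells / transfected cells.

2. Test each variant against itself, its partner, Cx36 and Cx43, with about six replicates each. Compare with your own known incompatible pairs. Expect roughly 1–3% without docking and 12–25% with it. Check membrane localization, since failed trafficking also scores low.

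3. Perform dual patch clamp in cells lacking Cx43 and Cx45, because native HEK coupling can hide added current. Start with about ten pairs per condition, hold at −45 mV, and step one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

4. Let these results decide. Advance if the partners couple and both self-pairings stay at background, with uncertainty narrow enough to exclude a leak that would matter in your circuit. Spend the mutagenesis budget if unwanted coupling persists.

5. In mice, express each variant on both sides of the circuit. Compare physiology and behaviour with untreated animals and animals given the intended pair. Only the intended pair should have an effect.

Indirect readouts can miss weak coupling, so record from neighbouring neurons carrying the same variant if that would confound your work. These docking tests also leave coassembly with native Cx36 unresolved.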